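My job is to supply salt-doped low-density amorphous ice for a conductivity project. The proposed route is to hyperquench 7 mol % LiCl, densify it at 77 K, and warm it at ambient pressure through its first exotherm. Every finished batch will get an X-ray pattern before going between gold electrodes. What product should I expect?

Crystallization is the obvious fear, but Bragg peaks in the batch patterns would give that away. What bothers me is that we're naming a material by where its structure ends up. A squeezed glass that simply eases back on softening can arrive at nearly the same pattern as one that changes state.

I expect a halo near 26° with Cu Kα. At this salt content, though, it may belong to a relaxed solution glass, which probably gains mobility at about water's transition temperature. We would be crediting its conductivity to the wrong substance. Findings vary between laboratories, so I'll test a batch.

I'll pressure-anneal it, scan at 30 K/min to just beyond the exotherm, hold for 30 minutes at 128 K, then cool and scan again. A big 140 K glass transition in the product won't settle anything alone. What matters is whether the dense form has its own near 120 K. If both forms share one large step, like a concentrated reference, and patterns every 2 K drift smoothly, my label will read "relaxed LiCl solution glass".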